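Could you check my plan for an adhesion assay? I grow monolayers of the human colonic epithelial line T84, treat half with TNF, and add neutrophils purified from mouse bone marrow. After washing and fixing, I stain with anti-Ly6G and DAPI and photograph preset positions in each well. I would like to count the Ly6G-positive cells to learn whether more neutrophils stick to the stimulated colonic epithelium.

Go ahead and count them. Epithelial Ly6G is a concern in mouse distal colon, where colonocytes express it and neutrophils must be identified with another marker after excluding epithelium. Your monolayer is human, and humans have no direct Ly6G orthologue, so that source of signal is absent.

Set the threshold using your normal staining controls, keep washing and imaging identical across wells, and count nucleated Ly6G-positive cells per unit area. Average the wells within each condition, then compare TNF with untreated monolayers across independent experiments.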